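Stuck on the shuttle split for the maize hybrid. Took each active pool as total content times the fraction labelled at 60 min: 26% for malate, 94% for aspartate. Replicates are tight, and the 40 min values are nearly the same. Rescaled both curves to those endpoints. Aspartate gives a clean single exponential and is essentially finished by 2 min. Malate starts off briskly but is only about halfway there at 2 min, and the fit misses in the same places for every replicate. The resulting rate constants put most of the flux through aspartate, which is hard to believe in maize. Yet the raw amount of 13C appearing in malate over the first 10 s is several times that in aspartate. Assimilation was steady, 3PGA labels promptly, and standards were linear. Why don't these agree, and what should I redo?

Most likely, your 26% includes both a small, fast shuttle pool and a larger, slowly labelling, non-photosynthetic malate pool. Even a tight plateau counts both, so treat it as an upper bound. One exponential averages them and underestimates the initial rate, which explains the repeatable misfit. Trust the 10 s amounts more for now. You probably only need to redo the analysis.

1. Use aspartate as a clock, since it comes from the same oxaloacetate and yours is nearly all active. Regress unrescaled malate M0 (% unlabelled) on aspartate M0 across individual samples from 0 to 20 s. The active percentage is 100 minus the intercept, the malate still unlabelled at complete aspartate labelling. This reads low if shuttle malate turns over more slowly than aspartate, and may not hold everywhere, so check it against step 2 and your plateau.

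2. Return to absolute amounts without rescaling. Fit malate to A1(1 − exp(−k1t)) + A2(1 − exp(−k2t)), with both amplitudes free. The fast amplitude is a second estimate of the shuttle pool, and the initial influx is A1k1 + A2k2. The residual pattern should disappear.

3. Check what you counted as labelled. Carbon 4 labels first, while the other carbons fill over minutes as label reaches PEP, so average enrichment can be biphasic even in one pool. Refit using 1 − M0 times content, after natural abundance correction. If the slow phase vanishes, it was positional labelling. If it remains, a second pool is likely.

4. Make sure you compared rate constant times pool size. A small aspartate pool can turn over faster than malate while carrying much less carbon.

The quickest check is to calculate the initial slope implied by each existing fit and overlay it on the first 10 s of raw data. I expect aspartate to agree and malate to fall well short. After refitting, the summed influx should be around net assimilation or somewhat above it.

If the malate pool is poorly constrained, use the initial slopes alone, which need no active fraction. They underestimate influx once the curves bend, so any new material is best spent at about 5, 10, 15 and 20 s.

Report the result as an apparent split, since aspartate can gain label by exchange with oxaloacetate without moving to the bundle sheath. A short pulse followed by a 12CO2 chase would add evidence on onward transfer to 3PGA.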